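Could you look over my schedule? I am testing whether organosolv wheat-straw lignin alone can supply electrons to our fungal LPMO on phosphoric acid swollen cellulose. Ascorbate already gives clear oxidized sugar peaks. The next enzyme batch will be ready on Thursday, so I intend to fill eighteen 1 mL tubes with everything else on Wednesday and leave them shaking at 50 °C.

Move all the wet work to Thursday. Lignin appears to pass electrons through soluble phenolics, which makes a head start sound useful. However, a day of warm contact with cellulose can cost you oxidized sugar even though everything stays in the tube.

1. On Wednesday, weigh 10 mg of lignin per reaction and cap it dry. Skip any rinsing, since soaked, washed lignin retains little activity.
2. Once the enzyme is ready, add 20 mg of cellulose, pH 5 buffer and 0.5 mg of LPMO to make 1 mL. Keep the gap between wetting and enzyme brief and uniform. If the batch is late, postpone everything.
3. Shake the whole suspension for 24 hours at 50 °C.
4. Compare anion-exchange peaks with no-enzyme and no-donor blanks and a 1 mM ascorbate reference, which should give more product.

This advice rests on narrow evidence, and findings elsewhere are mixed. When you have spare enzyme, test your original schedule against fresh assembly in replicate, giving both 24 hours with enzyme. Adopt the hold only if held divided by fresh blank-corrected peak area is near or above one.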